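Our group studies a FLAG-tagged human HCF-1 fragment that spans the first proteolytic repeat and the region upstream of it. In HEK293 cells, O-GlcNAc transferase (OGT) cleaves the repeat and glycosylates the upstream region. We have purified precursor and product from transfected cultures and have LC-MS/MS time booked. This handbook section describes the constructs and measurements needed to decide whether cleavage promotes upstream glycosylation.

Most people would block cleavage by changing the repeat's glutamate 10 to glutamine. That leaves a tighter, uncleavable binding site, which probably sequesters OGT, so glycosylation falls even if cleavage is irrelevant.

1. Build the main control by substituting alanine for threonines 17, 19, 21 and 22. OGT then docks poorly at the repeat but still binds upstream.
2. Make a repeat deletion for independent confirmation. Use the glutamine mutant only to assess trapping.
3. Verify that cleavage is lost. Compare binding with UDP-GlcNAc present, because omitting it hides the tighter binding.
4. Check tryptic coverage. Any added lysines must go into every construct and leave cleavage and overall glycosylation unchanged.
5. Run precursor and product separately, since pooling hides differences. For one upstream peptide in all samples, divide each glycoform's signal by the total, including unmodified peptide.
6. Compare distributions against your replicate scatter, because the artifact's size is poorly established. Agreement among docking mutant, deletion, precursor and product argues that cleavage matters little. A change in both controls could mean lost cleavage or lost recruitment.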